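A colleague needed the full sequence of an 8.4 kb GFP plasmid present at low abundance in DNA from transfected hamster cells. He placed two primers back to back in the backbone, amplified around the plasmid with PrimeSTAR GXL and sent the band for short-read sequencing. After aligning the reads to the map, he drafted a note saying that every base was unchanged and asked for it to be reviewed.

The note claims too much. About 50 bases of his product came from the primers, so they would match the map even if the plasmid differed there.

He should repeat the PCR with non-overlapping primers facing inward, their 5′ ends about 130 bp apart in unique sequence. That design is easy to dismiss, because such a small amplicon seems certain to take over. With GXL, however, a long product forms alongside it, at an efficiency only a little below that of his outward pair. It runs from the forward primer through the reverse site, around the plasmid and through the forward site to the reverse primer. Both sites thus gain an internal copy.

He should excise the band near 8.5 kb from a 0.7% gel, sequence and assemble it, trim terminal primers and merge the repeated ends. Only reads reaching past a primer's 5′ end should count toward that site. The short product could conceivably carry oligo sequence into internal copies, so any mixed call there needs a separate PCR with flanking primers.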